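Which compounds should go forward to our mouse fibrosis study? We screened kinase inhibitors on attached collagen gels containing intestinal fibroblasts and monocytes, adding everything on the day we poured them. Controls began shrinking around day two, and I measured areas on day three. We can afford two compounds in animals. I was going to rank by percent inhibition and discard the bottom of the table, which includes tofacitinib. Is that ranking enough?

Those areas come from days of signaling between two cell types, so your ranking reflects dosing time as well as target importance. Tofacitinib can fail at casting yet largely block contraction when started a day later, while TGF-β receptor inhibition can do the reverse. Before discarding anything, compare vehicle, addition at 0 h and first addition at 24 h, paired by donor. Use 1 µM for tofacitinib, keep the existing medium and dose before shrinkage starts. Rank day-three inhibition under each schedule. Timing evidence is limited, so try other points in the lag too.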